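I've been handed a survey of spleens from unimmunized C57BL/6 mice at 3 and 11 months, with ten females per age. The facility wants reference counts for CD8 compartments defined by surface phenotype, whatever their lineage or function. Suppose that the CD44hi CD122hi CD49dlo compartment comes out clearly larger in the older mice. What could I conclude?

This is the standard virtual memory gate, and I'm wary whenever a pattern might be read as an identity, because different things can fit it. Listeria strains of different serotypes can give identical PCR bands, so one serotype gets overcounted.

Here, the error would be to assign the whole increase to virtual memory cells, when the gate can also hold Ly49+ regulatory cells that peak in middle age. The literature is mixed, so anyone making that attribution should check with a Ly49 split.

But that error requires a claim about one of the occupants. The facility wants the size of the whole phenotypic compartment, which is exactly what an unsplit gate measures, and both populations belong in its total. I'll run the usual panel and, given that result, conclude that CD44hi CD122hi CD49dlo CD8 cells are more numerous at 11 months.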